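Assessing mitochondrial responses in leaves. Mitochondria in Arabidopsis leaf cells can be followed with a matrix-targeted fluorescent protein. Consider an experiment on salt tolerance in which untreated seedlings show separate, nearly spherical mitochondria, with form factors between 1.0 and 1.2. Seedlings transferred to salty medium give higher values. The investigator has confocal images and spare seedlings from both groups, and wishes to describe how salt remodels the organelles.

Determine whether the organelles have grown or shrunk before assigning a meaning to their shape. Transmission electron microscopy is preferred, using comparable leaves fixed after the same salt exposure. Record the maximum Feret diameter, or greatest distance between two edges, for an initial 100–150 profiles per treatment from several plants. Since sectioning angles vary, compare complete distributions as well as plant means.

Higher form factor accompanied by smaller profiles supports fragmentation. When accompanied by longer profiles and smooth, continuous tubules, it supports elongation.

Size is needed because form factor, defined as perimeter²/(4π × area), measures only departure from a circle. The familiar association between fission and falling values comes from cells with tubular networks. A sphere has almost no room to fall, and its outline becomes less circular as it buds or constricts. With resolution of roughly 200–250 nm, a confocal microscope can also merge adjacent daughters into one elongated object.

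This geometry holds in any species, although budding as the cause of rising scores has been inferred rather than tracked. Time-lapse imaging can test it in leaves.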